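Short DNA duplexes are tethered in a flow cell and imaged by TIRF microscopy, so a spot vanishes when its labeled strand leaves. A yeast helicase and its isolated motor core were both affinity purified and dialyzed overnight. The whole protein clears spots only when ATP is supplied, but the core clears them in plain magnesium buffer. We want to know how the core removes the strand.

Compare the proteins' A260/A280, dialyze the core further, and image again with and without ATP before proposing cleavage or passive melting.

Motors bind nucleotide inside cells. Dialysis removes only free molecules, so a construct that lets go slowly can reach the flow cell still fueled, even if its parent arrives empty. Adenine absorbs mainly near 260 nm, raising the ratio from about 0.6 toward 1. Depletion should therefore lower the ratio and stop spot loss, which ATP should restore. Few proteins have been examined this way, so test both predictions on yours.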